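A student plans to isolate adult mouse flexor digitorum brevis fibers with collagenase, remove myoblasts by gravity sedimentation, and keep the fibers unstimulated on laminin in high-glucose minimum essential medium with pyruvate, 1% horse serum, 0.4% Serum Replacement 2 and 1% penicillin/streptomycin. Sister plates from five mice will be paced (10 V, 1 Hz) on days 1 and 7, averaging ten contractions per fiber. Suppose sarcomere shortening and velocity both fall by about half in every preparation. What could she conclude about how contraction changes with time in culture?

A halving in all five preparations is a substantial change, so I want to know whether anything other than declining fiber performance could produce it.

Could the medium run out? A fiber roughly 30 µm wide and 500 µm long occupies about 0.4 nl, so even several hundred amount to only a few tenths of a milligram of resting muscle. Each milliliter of high-glucose medium holds about 25 µmol of glucose, against a likely demand of a few micromoles at most over a week. Sedimentation and low serum also limit competing cells. With ordinary feeding and humidity, starvation is unlikely.

Could the fixed stimulus become inadequate? Cultured fibers are denervated, and their excitability can shift over days. However, a single fiber's action potential is essentially all or none, so a marginal stimulus would mostly give missed twitches or silent fibers. It is a poor explanation for regular twitches of half the size, and briefly raising the voltage would confirm that. Fatigue is also unlikely, since ten twitches lasting tens of milliseconds each, a second apart, cost little, and sister plates avoid any carryover from day 1.

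I also wonder how much the velocity adds. Half the distance covered in the same time gives half the speed, so the two declines could reflect one change. They do not by themselves demonstrate slower cross-bridge cycling, and time to peak would show whether the twitch is actually prolonged.

I think she can conclude that twitch shortening and shortening velocity fall by about half between days 1 and 7 in surviving, responsive fibers kept unstimulated under these conditions. That is a credible loss of contractile function, consistent with denervation and inactivity. These measurements do not establish when in the week it occurs, whether force also halves, or whether calcium release or the myofilaments are responsible.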